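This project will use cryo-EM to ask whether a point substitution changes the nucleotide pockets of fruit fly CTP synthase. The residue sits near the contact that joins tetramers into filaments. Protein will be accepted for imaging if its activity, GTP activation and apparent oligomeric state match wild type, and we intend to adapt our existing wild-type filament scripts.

Processing will be chosen from pilot images, since the acceptance tests cannot establish what will be on the grid. The P422L variant of human cystathionine beta-synthase can pass equivalent tests and still lack filaments in ligand-free ice, presumably through weakened contacts between its dimers. We will treat a comparable loss in the fly enzyme as a possibility to check.

Variant and wild type will be vitrified at one concentration in identical buffer, both without nucleotides and with the mixture used to assemble wild-type filaments. We will note any precipitation and record several micrographs per sample under production conditions. Each ligand state will be scored separately, as ligands can change assembly.

Where filaments appear in wild type alone, tracing would overlook the variant's particles. Our initial attempt will then use a blob picker sized to the free tetramer, with extraction boxes 1.5–2 times its longest dimension. A second, larger pick will seek paired tetramers, and refinement will carry no helical symmetry. The existing scripts will be used only for conditions in which the variant itself shows filaments.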